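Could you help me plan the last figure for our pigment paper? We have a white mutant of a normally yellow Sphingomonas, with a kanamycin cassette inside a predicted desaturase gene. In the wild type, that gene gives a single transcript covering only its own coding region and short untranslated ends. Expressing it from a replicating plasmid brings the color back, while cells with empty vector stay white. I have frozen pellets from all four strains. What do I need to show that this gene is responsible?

Rescue identifies a gene only if the plasmid restores nothing else that the insertion took away. That condition can fail in an operon, where a cassette may shut off the following genes and recombination with the plasmid may restart them. Your desaturase has a transcript to itself, so no other gene depends on transcription through the cassette. You can treat this as a standard complementation test.

1. Extract pigment from equal amounts of biomass for all four strains, using independent cultures as replicates and keeping the extracts out of bright light.
2. Record absorbance spectra against a solvent blank, and compare the strains at the wild-type peak.
3. Confirm that the rescued strain has the same spectral shape as the wild type. Its peak height may differ because plasmid expression rarely matches the native level.
4. Present the spectra beside colony photographs and a map of the transcript.

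If the spectra agree with the colors you see, conclude that disrupting the desaturase gene caused the pigment loss. You need no additional strains.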